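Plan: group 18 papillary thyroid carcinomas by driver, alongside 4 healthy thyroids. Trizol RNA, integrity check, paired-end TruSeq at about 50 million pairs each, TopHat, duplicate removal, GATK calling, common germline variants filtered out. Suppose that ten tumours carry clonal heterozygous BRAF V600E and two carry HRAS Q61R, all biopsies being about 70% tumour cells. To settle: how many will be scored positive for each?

A clonal heterozygous mutation in a biopsy with 70% tumour cells should account for about 35% of reads, assuming similar expression from both alleles and from tumour and surrounding cells.

Could the mutant reads be too few to call? Both genes are expressed in thyroid tumours, and these activating missense changes do not trigger nonsense-mediated decay. As a rough estimate, even a modest 5 FPKM at 50 million pairs gives 250 fragments per kilobase, or about 50-fold coverage with 100-base reads. Allowing for mapping losses and duplicate removal, 30 reads would still include about ten mutant ones, comfortably enough for GATK. A miss would need very low coverage or strong silencing of the mutant allele, and neither is expected with intact RNA and an expressed driver.

Neither mutation is a common germline variant, so both pass that filter, and a single mismatch will not prevent mapping.

Expect ten tumours to score positive for BRAF V600E and two for HRAS Q61R, with the other six tumours and all four healthy thyroids negative for both.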